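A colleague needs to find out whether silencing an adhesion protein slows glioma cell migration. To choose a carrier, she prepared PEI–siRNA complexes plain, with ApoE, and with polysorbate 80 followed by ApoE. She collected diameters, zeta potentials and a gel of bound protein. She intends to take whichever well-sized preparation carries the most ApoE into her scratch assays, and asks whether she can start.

Size, charge and bound protein do not establish that a polyplex enters cells. Polysorbate 80 anchors ApoE on solid nanoparticles and increases binding on polyplexes too, yet it can eliminate their uptake while they look sound in buffer. Her selection rule therefore favors the preparation most likely to fail. Unchanged migration would then make the adhesion protein seem irrelevant when it had never been silenced.

She should drop the surfactant, let the complexes assemble for 30 minutes, and incubate them directly with 12.5 µg/mL ApoE for an hour at room temperature. Before any scratch assay, she should expose cells to labelled complexes for 24 hours in serum-free medium and run flow cytometry after trypan blue quenching. Free siRNA and volume-matched plain complexes are the comparators.

She must also measure target knockdown, because this advice rests on few formulations and ApoE helps PEI only a little. If silencing is inadequate, a hydrophobic polymer is likely to gain more from direct coating. The migration work should wait for a carrier that demonstrably silences the target.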